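Seeing a DNA marker amplify in wheat deletion line 1AL6, a hurried mapper would place it outside the deleted segment. That can be wrong, because the line retains some markers from that segment, possibly on another chromosome.

Similarly, near-normal sleep totals in the stock ceh-17 mutant worm suggest that the gene isn't needed for sleep. In fact, the strain's genetic background masks a deficit, which emerges after crossing to wild type. Neither stock's name describes everything in it.

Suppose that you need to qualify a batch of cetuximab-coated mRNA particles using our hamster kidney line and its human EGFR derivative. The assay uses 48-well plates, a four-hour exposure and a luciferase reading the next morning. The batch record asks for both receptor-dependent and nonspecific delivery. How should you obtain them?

"Parental" is another incomplete name, and what it omits can affect your reading. Like the wheat, these cells may hold what they're presumed to lack, and as in the worm, a real effect would be understated. Good particles could be recorded as poorly targeted.

Although cetuximab misses mouse EGFR, parental hamster cells can stain for EGFR and show weak, blockable delivery, probably through their own receptor. Test this with our particles:

1. Give both lines vehicle, particles, and particles plus free cetuximab.
2. Add blocker an hour early and maintain it. Titrate from about 80 µg/mL to a plateau.
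3. Subtract vehicle to obtain unblocked (U) and blocked (B) values.
4. For each line, including the parent, record U − B as receptor-dependent and only B as background.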